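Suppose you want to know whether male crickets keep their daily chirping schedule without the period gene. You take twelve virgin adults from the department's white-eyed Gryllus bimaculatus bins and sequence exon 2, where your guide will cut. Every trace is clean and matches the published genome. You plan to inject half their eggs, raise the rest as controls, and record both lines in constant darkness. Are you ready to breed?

You are not, because this strain can already carry a large period deletion that removes exon 2. Carriers sequence as wild type, since only their intact chromosome amplifies. Mate two, and about a quarter of their uninjected offspring will resemble knockouts. Nobody can assume their colony is clear, as the allele's distribution is uncertain. So measure exon 2 in every founder by validated quantitative PCR against a single-copy autosomal gene. Keep animals near 1 and exclude those near 0.5. And when exon 2 repeatedly fails while a control locus amplifies, suspect a homozygote.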